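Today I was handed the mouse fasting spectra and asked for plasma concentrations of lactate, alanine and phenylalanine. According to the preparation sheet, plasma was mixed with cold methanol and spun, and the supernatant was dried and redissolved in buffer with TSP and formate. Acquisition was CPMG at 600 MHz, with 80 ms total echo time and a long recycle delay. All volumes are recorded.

Do I need to scale these up by their excess linewidths? That matters when protein is in the tube, where fast-exchange binding broadens metabolite peaks and makes CPMG read low. Here the methanol step removed the protein before acquisition, so neither the metabolites nor TSP have albumin to bind.

I will quantify as usual. I will divide each area by its proton count, divide by TSP's area per proton, and multiply by the TSP concentration. Then I will use the recorded volumes to convert back to the original plasma.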